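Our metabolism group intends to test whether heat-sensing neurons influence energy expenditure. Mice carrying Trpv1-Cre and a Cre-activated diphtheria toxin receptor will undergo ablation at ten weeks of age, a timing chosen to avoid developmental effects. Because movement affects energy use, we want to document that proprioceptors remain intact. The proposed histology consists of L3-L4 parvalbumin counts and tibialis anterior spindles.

The detail that matters is that Cre is constitutive. It switches the receptor on permanently, so dosing at ten weeks still targets the embryonic lineage. In mice, that lineage includes some proprioceptors that express Trpv1 before birth and go on to supply back muscles and contact the median motor column. This anatomy is known from the first postnatal week, so use it as the starting point for an adult map.

1. Breed Trpv1-Cre; Ai14 mice and collect them at the age of your experiment. A lineage reporter records past recombination, which a stain for current TRPV1 can miss.

2. Look for reporter in parvalbumin neurons of both thoracic and lumbar ganglia. The back subtype is the majority at T6-T9 and only about one proprioceptor in ten at L3-L4, which is why the proposed counts cannot show sparing.

3. Look for reporter in VGLUT1 boutons on ChAT-positive neurons, keeping the two motor columns separate. In pups, labeled input goes to the median column and largely avoids the lateral one.

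4. If proprioceptors are labeled, try a littermate comparison first. Give Cre-negative littermates the same treatment so that dosing effects are shared, and compare sensory endings in matched regions of erector spinae. The fraction of labeled cells that ablation kills is unsettled, so labeling cannot substitute for this step.

5. Compare median column boutons and T6-T9 parvalbumin counts in those animals, with the scorer blind to genotype. Interpret them alongside the endings, since thoracic totals may stay within the normal range after a loss.

6. Run the lumbar and tibialis anterior checks as proposed, because they answer the question for the limb.

7. Report trunk and limb findings separately. If trunk measures fall, list back proprioceptors among the affected cells when interpreting energy expenditure. If trunk tissue was not examined, restrict the claim of sparing to limb proprioceptors.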